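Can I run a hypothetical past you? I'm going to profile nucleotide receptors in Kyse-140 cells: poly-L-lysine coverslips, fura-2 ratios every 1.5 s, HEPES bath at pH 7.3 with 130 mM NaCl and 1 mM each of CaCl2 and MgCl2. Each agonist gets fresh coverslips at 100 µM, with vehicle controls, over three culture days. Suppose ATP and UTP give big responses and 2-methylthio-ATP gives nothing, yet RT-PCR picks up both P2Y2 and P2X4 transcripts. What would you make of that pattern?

The obvious reading is that P2Y2 drives the calcium response. It is activated well by both ATP and UTP and poorly by 2-methylthio-ATP, and you have its transcript. At 100 µM, 2-methylthio-ATP should activate P2X4 at least partly, so its failure suggests that the P2X4 message isn't yielding much working channel at the surface.

What could undo that is a P2X4 channel that opens and carries sodium without your calcium dye noticing. For that, it would have to pass very little calcium, or your conditions would have to suppress or miss the signal. But P2X4 is among the more calcium-permeable P2X receptors, with calcium carrying very roughly a tenth of its current. With 1 mM outside and about 100 nM inside, even a modest current should move the fura-2 ratio. It desensitises over several seconds or longer, so sampling every 1.5 s should catch the rise, and fresh coverslips avoid desensitisation by an earlier agonist. Acid inhibits it, but pH 7.3 is fine. A handful of channels could escape detection, though a substantial population is unlikely to.

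Nor is the transcript a contradiction. RT-PCR detects small amounts of message, and much P2X4 protein normally resides in lysosomes. So the first reading holds: these cells have a P2Y2-type calcium response, and they express P2X4 mRNA with no appreciable surface P2X4 function under your conditions.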